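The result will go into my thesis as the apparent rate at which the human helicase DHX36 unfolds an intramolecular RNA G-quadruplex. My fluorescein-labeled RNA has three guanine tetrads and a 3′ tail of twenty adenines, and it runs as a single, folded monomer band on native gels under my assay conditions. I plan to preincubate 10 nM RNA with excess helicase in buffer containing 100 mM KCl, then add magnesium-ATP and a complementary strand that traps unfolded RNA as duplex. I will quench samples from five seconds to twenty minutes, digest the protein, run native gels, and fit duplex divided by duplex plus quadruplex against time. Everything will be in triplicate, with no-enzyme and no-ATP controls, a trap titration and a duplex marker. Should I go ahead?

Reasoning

Duplex could appear without the helicase doing any work, because the complementary strand can capture a quadruplex whenever it opens spontaneously. However, three RNA tetrads in 100 mM potassium are very stable, so we expect that background to be slow. The no-enzyme samples will measure it, including any annealing during protein digestion. DHX36 can also loosen a quadruplex simply by binding, but the no-ATP control will show how much product comes from that route and from the preincubation.

Conversely, we could miss real unfolding if the RNA refolds before the trap finds it. Capture speeds up with trap concentration, while intramolecular refolding does not, so inefficient capture would make the observed rate climb as we add trap. If the trap instead competes for the helicase, the rate would fall. The planned titration exposes both effects and lets us work where the rate levels off.

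The product deserves a thought too, since the duplex may retain the adenine tail, which would let DHX36 load and unwind it. Yet the RNA released would be unfolded and surrounded by the same trap that caught it before. Wherever capture outruns refolding, it should return to duplex, leaving our ratio essentially unchanged. Substantial cycling back to quadruplex would show up as a low, trap-dependent endpoint in data we are already collecting.

That leaves the question of whether the curve reflects some other slow step. Preincubating with excess enzyme largely removes the wait for initial binding and the need for each helicase to process several RNAs, while the single monomer band argues against multimers coming apart. Sampling from five seconds to twenty minutes covers a 240-fold range of times. The fitted constant may still combine ATP-driven steps with unsuccessful attempts, but calling it an apparent rate allows for exactly that.

We can be fairly confident that this experiment measures what the thesis will claim, since the plausible artifacts are either small or already controlled. Go ahead as planned.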